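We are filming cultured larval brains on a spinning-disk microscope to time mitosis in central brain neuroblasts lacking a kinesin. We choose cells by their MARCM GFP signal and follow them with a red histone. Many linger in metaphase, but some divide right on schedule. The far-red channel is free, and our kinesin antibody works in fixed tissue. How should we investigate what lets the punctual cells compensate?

Choosing cells by GFP assumes that green means mutant, but these neuroblasts can heritably turn off tub-GAL80 while remaining heterozygous. Your punctual cells may have nothing to compensate for. Fix each brain after filming, stain the kinesin in far-red, and relocate the recorded cells. Have someone unaware of the timings genotype them, then analyze confirmed mutants and report the number rejected. Also count labeled lineages in every lobe of siblings reared alike without heat shock. Their average divided by the induced average approximates the false fraction. Pursue compensation only if verified mutants divide on time.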